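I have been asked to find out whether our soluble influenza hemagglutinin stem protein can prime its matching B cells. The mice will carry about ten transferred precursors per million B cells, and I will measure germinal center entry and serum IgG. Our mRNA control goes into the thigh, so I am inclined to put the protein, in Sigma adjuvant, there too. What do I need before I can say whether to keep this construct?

I need a negative result that I could interpret, and the thigh alone won't give me one. At this precursor frequency, the HIV Env trimer ApexGT5 in Sigma adjuvant barely primes mice through muscle, yet the same dose primes intraperitoneally. Its membrane-bound mRNA version works well in muscle, so a good mRNA control cannot vouch for my protein's route.

That knowledge concerns another antigen, and our stem protein could go either way. I will give one batch at one dose by both routes, each with adjuvant-only controls. Around day 13, I will count transferred germinal center cells in spleen and draining nodes and measure epitope-specific IgG.

If muscle works well, I can keep the routes matched. If only the intraperitoneal mice respond, I will use that route and report the limitation, without claiming to know its cause. If neither group responds, I will check the protein and the transfer, then repeat at about 100 precursors per million. I am ordering enough mice for both routes.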